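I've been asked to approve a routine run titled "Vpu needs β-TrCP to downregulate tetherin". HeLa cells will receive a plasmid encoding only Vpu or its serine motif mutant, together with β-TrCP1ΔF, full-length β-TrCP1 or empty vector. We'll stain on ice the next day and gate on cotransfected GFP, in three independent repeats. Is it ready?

Uneven transfection doesn't trouble me much, given the GFP gate. What I keep returning to is that both interventions take the same binding site out of service. Any partner relying on that site could be affected, so the two can agree without the named partner being responsible.

The mutant spoils Vpu's motif, and ΔF sits on it. Full-length receptor could be inert merely because it binds more briefly. Even perfect results would leave our title ahead of our evidence.

The run can proceed, but the most it can say is "requires an intact motif and is blocked by a motif-binding receptor fragment". The literature is split on the ligase, so we must check our HeLa cells. I won't rely on siRNA, which can spare activity that knockout may remove. I'll request a knockout of both paralogs and a β-TrCP2 add-back, and compare both Vpu forms against each line's no-Vpu baseline. The original title waits until knockout lowers wild type to the mutant's level and add-back rescues it.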